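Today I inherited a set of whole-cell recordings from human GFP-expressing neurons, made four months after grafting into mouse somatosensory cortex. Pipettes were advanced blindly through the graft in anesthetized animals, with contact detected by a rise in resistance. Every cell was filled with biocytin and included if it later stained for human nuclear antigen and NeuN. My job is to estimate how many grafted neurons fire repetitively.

Could the label have skewed this sample? That happens when cells are picked by their glow, because a reporter can switch off as neurons mature and leave the younger ones overrepresented. Here, though, the pipette found cells by resistance, and antibodies established their identity. A neuron that had lost GFP was just as eligible as a bright one, so no reporter correction is needed. I'll count the cells that fire repeatedly during current steps, divide by the confirmed human neurons recorded in each mouse, and summarize across animals.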